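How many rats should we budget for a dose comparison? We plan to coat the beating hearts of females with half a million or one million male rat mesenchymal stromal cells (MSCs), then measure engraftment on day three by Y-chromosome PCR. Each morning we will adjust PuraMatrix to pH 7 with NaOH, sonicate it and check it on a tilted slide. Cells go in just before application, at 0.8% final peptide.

Best answer: Host DNA won't inflate your signal, because the females have no Y chromosome. Before counting animals, though, look at when your carrier sets. Anything that solidifies ahead of delivery and is then dispersed has probably lost its ability to form a continuous film, and a motionless test surface may hide that.

Your morning adjustment aggregates the peptide. Left intact, that preparation increases cell death, and once sonicated it spares cells but almost entirely disappears from the heart within an hour, whatever the slide shows. Both groups would read near the floor, and you might decide that dose is irrelevant. More rats cannot repair that.

Drop the neutralization, then size the study. For each rat, dilute 26 µL of 2.5% stock to 40 µL with concentrated sucrose, to about 10% sucrose. At the open chest, combine it with cells in 40 µL Hanks' balanced salt solution. MSCs stay viable for an hour at the resulting pH of 4–5, and the coat holds. Confirm retention of labeled cells after an hour with the chest closed, and calculate group sizes from the day-three variation in a pilot made this way.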